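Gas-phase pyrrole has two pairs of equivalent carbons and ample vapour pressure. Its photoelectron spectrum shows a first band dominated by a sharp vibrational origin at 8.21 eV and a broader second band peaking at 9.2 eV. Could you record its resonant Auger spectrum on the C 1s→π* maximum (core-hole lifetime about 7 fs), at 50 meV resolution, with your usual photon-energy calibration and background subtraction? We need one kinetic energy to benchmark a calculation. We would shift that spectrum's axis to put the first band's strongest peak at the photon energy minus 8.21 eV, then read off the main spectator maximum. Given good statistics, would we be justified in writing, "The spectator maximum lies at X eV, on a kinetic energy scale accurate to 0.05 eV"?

Your calibration needs a known photon energy, an identifiable first band, and a strongest peak in that band that really corresponds to 8.21 eV binding energy. Our usual calibration addresses the first. The second is reasonable, since the next band is about 1 eV away and the main spectator states lie at higher binding energy.

The third is carried over from ordinary photoemission, where the origin dominates because the neutral molecule and ion have similar geometries. On resonance, the same ionic state is reached largely by participator decay. Its levels stay put, but their intensities now depend on motion in the core-excited state.

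Is 7 fs too short for that to matter? Ring stretches of 0.13 to 0.18 eV have periods of roughly 23 to 32 fs, so the molecule has about a quarter of a period to move. With an antibonding orbital occupied and a hole localized on one carbon, appreciable distortion is expected. The absorption maximum may also mix vibrational levels and both carbon sites. The strongest peak could therefore be a vibrationally excited level or an unresolved cluster.

The origin might still dominate, but nothing you have stated establishes that. Mistaking one ring quantum for it would shift your axis by about three times the claimed accuracy, however good the statistics.

So that procedure would not justify your sentence. We should record the resonant spectrum alongside a direct photoelectron spectrum at a calibrated photon energy a few eV below resonance, with identical analyser settings and gas pressure. The sharp origin there fixes the kinetic energy scale, which then transfers unchanged to the spectator maximum. You can quote 0.05 eV if the combined photon-energy, reference and peak-location uncertainties fall within it.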